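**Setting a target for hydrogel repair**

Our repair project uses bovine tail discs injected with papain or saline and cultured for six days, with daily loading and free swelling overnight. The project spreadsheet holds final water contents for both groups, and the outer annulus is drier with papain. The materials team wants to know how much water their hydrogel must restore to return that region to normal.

The saline discs that would define "normal" have spent six nights swelling in medium. Their outer annulus may be wetter than fresh tissue while papain discs remain near native, so closing the gap could overhydrate the tissue.

1. Run a fresh-versus-saline pilot, because evidence for this swelling is limited and differs between labs.
2. Randomize each new tail's discs to day 0, saline and papain. Sample day 0 discs at dissection, since they define that animal's native level.
3. Standardize washing and harvest time, because both can affect hydration.
4. Weigh about 50 mg per region immediately to limit evaporation, then lyophilize to constant mass. Calculate water (%) = 100 × (wet − dry)/wet.
5. Estimate all three pairwise differences by region, with multiplicity-adjusted intervals that account for animal, to identify which group changed.
6. Base the target on day 0 minus papain. If that interval lies within a margin chosen beforehand, there is no meaningful deficit to restore.
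7. Assay tissue and medium glycosaminoglycan, because normal hydration can conceal matrix damage.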